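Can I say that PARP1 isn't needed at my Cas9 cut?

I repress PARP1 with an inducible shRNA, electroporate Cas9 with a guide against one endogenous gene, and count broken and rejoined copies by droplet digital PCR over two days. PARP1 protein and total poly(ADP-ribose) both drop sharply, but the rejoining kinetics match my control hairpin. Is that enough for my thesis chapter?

Best answer: Not yet, because whatever PARP1 escapes your hairpin could still concentrate at that cut while cell-wide signals stay low. Measure PARP1 and ADP-ribosylation on the adjacent chromatin by immunoprecipitation, before cutting and across both days, so that you catch late arrival. Use percent input minus IgG, normalize the modification to histone, and divide knockdown occupancy by control wherever the control is clearly positive. Your claim needs both signals suppressed throughout. If either persists or merely appears later, say that the requirement is unresolved and repeat these checks in knockout cells.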